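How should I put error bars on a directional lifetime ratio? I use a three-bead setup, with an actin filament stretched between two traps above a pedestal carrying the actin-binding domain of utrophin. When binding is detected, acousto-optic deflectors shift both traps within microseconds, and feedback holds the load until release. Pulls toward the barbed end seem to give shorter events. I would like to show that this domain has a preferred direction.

Most people would drop the earliest releases, fit exponentials and bootstrap the ratio. That gives you precision, but it assumes the bond is unaffected by how the load arrived. A microsecond step may change how it later breaks, in which case even the long events are affected. Steps can generate asymmetry that slow loading does not show. This is established only for a dynein fragment, with no known safe rise time, but your dumbbell also loads abruptly.

To check, turn off the feedback, fix both traps and drive the pedestal along the actin in a slow triangle wave. Set combined trap stiffness times speed to roughly 5–6 pN/s. Accept events only if the net load was zero at binding, and record the net force at rupture.

Fit the last 200 ms of each event to get the true loading rate r(F), since bead–actin links stretch. Then compute k(F) = r(F)p(F)/S(F) for each direction, with p the probability density of rupture forces and S the fraction surviving to F. Bootstrap these curves and plot your inverse lifetimes over them. Quote your ratio if both directions match, and label it protocol dependent if they do not.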